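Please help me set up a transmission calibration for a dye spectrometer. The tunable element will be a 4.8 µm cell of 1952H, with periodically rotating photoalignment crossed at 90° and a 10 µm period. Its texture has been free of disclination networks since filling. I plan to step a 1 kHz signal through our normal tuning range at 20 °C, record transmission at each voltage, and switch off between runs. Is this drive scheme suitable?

Use the fixed 1 kHz drive exactly as you propose. It lies below the 1952H crossover of 1.74 kHz at 20 °C, so raising the voltage tilts the director toward upright and gives you ordinary low-frequency tuning.

Cells of this design do have a reset problem when they contain a square disclination grid. That grid can partly come back after direct drive ends, and erasing it calls for a sweep down through the crossover, a hold below it and inspection with the field off. Your cell has never held a network. There is nothing to erase, so a sweep would only lengthen the calibration.

Here is how I would run it.

1. Let the cell reach 20 °C and allow the lamp to stabilize. Fix the polarizers, the collection aperture and the illuminated spot, since a patterned cell can send light into several diffraction orders.
2. Record a dark spectrum and a reference spectrum without the cell. Calculate transmission as the sample signal minus the dark signal, divided by the reference signal minus the dark signal.
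3. Insert the cell and measure its transmission at zero volts.
4. Apply the 1 kHz signal with no DC offset, and increase the amplitude in steps through your normal range. At each step, wait for a steady reading, then save the spectrum and the rms voltage across the cell.
5. Step back down through the same voltages. Where the two curves differ, lengthen the wait to check that the readings have settled.
6. Switch off, let the cell relax, and repeat the zero-volt reading before the next run.

Repeat the series a few times to estimate the scatter, keeping the temperature and optics unchanged. Then average the settled readings at each voltage and use that curve as your calibration, with the generator left at 1 kHz throughout.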